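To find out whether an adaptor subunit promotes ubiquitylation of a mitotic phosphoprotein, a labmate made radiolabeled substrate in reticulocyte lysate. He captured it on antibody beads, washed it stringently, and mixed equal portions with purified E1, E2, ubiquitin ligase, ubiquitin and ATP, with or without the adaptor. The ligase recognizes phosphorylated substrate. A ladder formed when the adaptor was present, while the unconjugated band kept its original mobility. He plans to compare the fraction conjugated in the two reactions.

His plan is sound. Reticulocyte translation becomes a concern when the product goes into mitotic egg extract. There, phosphates added by lysate kinases can speed its conversion to a hyperphosphorylated form that escapes destruction, so the degradable fraction looks too small. That situation calls for a parallel portion treated with bead-bound alkaline phosphatase and cleared on a desalting spin column.

Here, washed substrate meets purified ubiquitylation enzymes. No mitotic extract is present to drive it into a protected form, and both reactions start with the same material. Dephosphorylation could actually spoil the assay, because the ligase needs phosphates and this mixture supplies no kinase to restore them. Ubiquitylation could fall sharply for reasons unrelated to the adaptor.

He should keep the substrate as it is. For each lane, he should subtract background and divide the ladder signal by the combined ladder and unconjugated signal. A reaction without ligase provides the baseline. Repeating the comparison with fresh translations from the same lysate lot will show whether the adaptor's effect is reproducible.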